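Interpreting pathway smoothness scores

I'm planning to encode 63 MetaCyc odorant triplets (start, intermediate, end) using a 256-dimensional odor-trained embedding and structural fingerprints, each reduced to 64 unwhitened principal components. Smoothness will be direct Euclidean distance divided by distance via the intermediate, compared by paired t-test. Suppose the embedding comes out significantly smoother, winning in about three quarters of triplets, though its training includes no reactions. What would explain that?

Each molecule is encoded, projected and then reduced to its place in a triangle. The final ratio discards overall scale, so merely clustering related odorants cannot raise it. The intermediate must lie more nearly between the endpoints, or close to one of them.

At encoding, fingerprints record substructures, and those peculiar to the intermediate create a detour. Even cumulative bit changes form right angles, giving about 0.71 for equal steps before projection. A network can instead turn these changes into graded properties, such as chain length or oxidation state. Some advantage could therefore come from continuous encoding itself.

Projection discards minor directions, and without whitening the embedding may retain far fewer effective dimensions than the fingerprints. Could that alone straighten paths? Unrelated points score about 0.5 in many dimensions, and only roughly 0.01 to 0.02 more in five to ten. Independent steps likewise remain perpendicular on average. Lower dimensionality mainly widens the scatter, giving wins near half the time. Reaching three quarters would require a consistent shift that dimensionality alone is unlikely to supply.

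The likeliest explanation is that the embedding really does order these metabolites better. Reaction labels are unnecessary because enzymes progressively alter the same molecular properties that predict odor, while odor training suppresses irrelevant structural detail. The result would support alignment between the embedding and these pathways. Crediting that specifically to odor training would take a comparison with an untrained network of the same architecture.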